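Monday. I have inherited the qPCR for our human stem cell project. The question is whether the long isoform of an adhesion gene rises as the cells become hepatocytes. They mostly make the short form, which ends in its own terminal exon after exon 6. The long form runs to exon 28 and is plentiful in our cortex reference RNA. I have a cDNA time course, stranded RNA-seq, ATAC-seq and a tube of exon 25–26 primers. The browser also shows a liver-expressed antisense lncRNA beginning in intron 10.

Above all, I need a forward primer upstream of that lncRNA's promoter. If the promoter fires both ways, it could make a sense RNA with an unannotated first exon spliced onto exon 11 and everything after it. The exon 25–26 pair would count that RNA as long isoform. A steady background would shrink the fold change, and one that rose during differentiation could mimic induction.

I cannot rescue the old pair with melt curves, amplicon sequencing or strand-specific reverse transcription. Both templates are sense RNAs giving the same product. A good result in cortex would not reassure me either, because the promoter may be silent there.

To place the primers, I will map the short form's terminal exon and locate the promoter from the ATAC peak, trusting coordinates over exon numbers. Then I will search our stranded reads for sense coverage resuming beside the peak and a new exon joining the host. If I find them, or the data are too sparse to judge, I will treat all later exons as shared.

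Exon 6 into exon 7 should work, since the short form lacks that junction. Exon 10 into exon 11 would also show that transcription passed the promoter, so I will try that first. Either product must depend on splicing, because the antisense RNA may extend beyond its annotation.

I will run old and new pairs on equal inputs and calculate Q = E^(Cq of cortex − Cq of sample) for each, with E as that pair's amplification factor per cycle. A distal Q far above the new Q would suggest internal initiation. I would confirm that by 5′ RACE and check protein size on a western blot.

Intermediate isoforms could share my junction, so claiming the full-length mRNA needs long-range PCR. The precedent I know is Trdn in mouse heart, and our gene may differ. If it makes no internal sense RNA, the old primers are fine.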